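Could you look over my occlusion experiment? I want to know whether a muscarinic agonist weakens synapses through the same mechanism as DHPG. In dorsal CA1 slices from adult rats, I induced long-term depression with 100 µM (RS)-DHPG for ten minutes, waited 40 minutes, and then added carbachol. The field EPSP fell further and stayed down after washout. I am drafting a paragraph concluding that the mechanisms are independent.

That conclusion requires saturated DHPG depression, and 100 µM leaves roughly half the capacity unused. The EC50 is about 120 µM in dorsal CA1 (70 µM in ventral), so carbachol could be finishing the same process.

Repeat with 1 mM DHPG, checking in separate slices that 3 mM depresses no further. Support for these doses is thin and their selectivity untested, so confirm stable fibre volleys and block by combined mGlu1 and mGlu5 antagonists. Verify that the plateau holds at your final measurement time, then compare carbachol's effect after DHPG and after vehicle.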